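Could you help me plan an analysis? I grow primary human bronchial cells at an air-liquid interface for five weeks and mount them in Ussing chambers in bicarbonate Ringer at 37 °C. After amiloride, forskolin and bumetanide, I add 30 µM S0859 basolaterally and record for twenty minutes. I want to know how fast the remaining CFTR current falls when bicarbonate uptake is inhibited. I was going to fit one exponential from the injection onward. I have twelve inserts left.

Start by recording what S0859 does when CFTR is blocked. In cultures like yours it produces a small, passing rise, which can hide early inhibition and distort your fit. CaCCinh-A01 inhibits this rise, suggesting calcium-activated chloride channels, but the evidence is thin and you will need to measure its size and duration yourself.

1. Give matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. Note how long any rise lasts and whether current ends at or below baseline. If drug and vehicle look alike, simply fit once mixing is complete.

2. Find the lowest apical CaCCinh-A01 concentration and preincubation time that remove the rise. Check that the forskolin-stimulated current is preserved, because this compound can also inhibit CFTR. Leave it out if either test fails.

3. Run your test inserts with apical amiloride, CaCCinh-A01 if it passed, forskolin and basolateral bumetanide. Let the current stabilize before adding S0859, and end with CFTRinh-172 to establish zero CFTR current.

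4. Fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final level and A is the amplitude. Begin after mixing if the rise was suppressed, and otherwise after the duration found in step 1.

5. As an alternative, subtract the baseline-corrected blocked trace, but only if it returns to baseline. Some preparations lose current with S0859 even without CFTR, and you would then be subtracting real inhibition. The correction is approximate in any case, as blocking CFTR alters the chloride driving force.

6. Move the window later to see whether τ holds, and compare the methods you used. If an unsuppressed rise covers most of the fall, report plateau inhibition alone.

This procedure has not been validated for kinetics, and τ includes drug access, so call it apparent. Also, the leftover current may still depend on bicarbonate, which carbonic anhydrase continues to supply.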